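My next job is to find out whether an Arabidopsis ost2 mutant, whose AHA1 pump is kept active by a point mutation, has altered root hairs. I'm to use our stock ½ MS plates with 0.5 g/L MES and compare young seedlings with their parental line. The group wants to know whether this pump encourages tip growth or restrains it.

Short hairs would tempt me to say it restrains growth. But young AHA2 truncation seedlings get short hairs by acidifying plates like ours, and their hairs outgrow wild type's on 10 mM MES. I don't know that an AHA1 point mutant will follow suit, so I need to check.

I'll grow mutant and parent at both MES levels, keeping potassium, age and initial pH of 5.7 alike. Then I'll measure mature hairs and test whether buffer changes the genotype difference, with plates as replicates. I'm pouring both media before drawing any conclusion.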